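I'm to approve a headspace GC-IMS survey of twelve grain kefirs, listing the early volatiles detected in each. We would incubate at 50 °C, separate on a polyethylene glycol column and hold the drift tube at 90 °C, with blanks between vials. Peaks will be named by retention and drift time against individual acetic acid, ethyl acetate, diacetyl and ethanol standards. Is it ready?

Carryover is the obvious concern, but the blanks would expose it.

The names rest on matching positions, which misleads when two substances share a position and the wrong one supplies the signal. On 5%-phenyl columns, ethyl acetate and diacetyl can pass for three acetic acid peaks, while even 700 mg/L of acid may give nothing. Labs differ on this, so anyone using that phase should check with standards and an equally acid-rich, low-yeast sample.

That confusion needs the compounds to elute together, though. Polyethylene glycol is a polar phase, and it holds the acid until long after both aroma compounds have left. Our scheduled standards should show that gap, and a hotter drift tube would only add noise. I'll approve the survey as written and assign the peaks by ordinary matching.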